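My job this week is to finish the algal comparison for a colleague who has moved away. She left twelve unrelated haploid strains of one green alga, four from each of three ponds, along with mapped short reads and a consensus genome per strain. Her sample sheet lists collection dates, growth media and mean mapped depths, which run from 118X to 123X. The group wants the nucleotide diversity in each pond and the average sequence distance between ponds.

A consensus built from few reads tends to lean toward the reference, so it shows fewer differences than it should. That matters when some genomes in a comparison are much shallower than others. In that case I would locate the depth at which distances level out and work with the genomes above it. Insisting on sites called everywhere would be a poor remedy, because it selectively throws away variable sites.

Her sheet settles the matter, though. Everything was sequenced to roughly 120X, so there are no shallow strains and no pond is at a disadvantage. I can keep all twelve and do the standard analysis, with no depth curve to fit.

First I will confirm the routine cleaning. Reads need a mapping quality of at least 20, and calls need a consensus quality of about 30 or better. Heterozygous calls and anything within 5 bp of an indel get masked in the strain concerned. The strains are unrelated, so I do not expect long shared family tracts to remove.

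Next I will build the distance matrix, which has 66 pairs. Each entry is the number of mismatches over the number of positions called in both strains. Invariant positions belong in that denominator, so I need the full consensus files.

Then I will take the means for each chromosome arm. A pond's π is the average of its six internal pairs, and Dxy for two ponds is the average of the sixteen pairs spanning them. If any strains carry inversions or admixed stretches, I will add a version that leaves those out.

I will write up the pond comparisons as they come out, without any depth adjustment. My only caveats are the ordinary ones: four strains make a small sample of a pond, and mapping to a reference can leave absolute diversity a little low.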